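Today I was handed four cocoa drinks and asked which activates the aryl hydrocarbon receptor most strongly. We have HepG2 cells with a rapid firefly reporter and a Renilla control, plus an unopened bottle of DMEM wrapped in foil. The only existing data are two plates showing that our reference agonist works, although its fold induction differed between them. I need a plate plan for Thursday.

My instinct is to dose in that DMEM, but what would my vehicle wells measure? The medium itself can activate AhR to a couple of hundred times the PBS level, foil or no foil. Adding 10% FBS might cancel a third of that or almost everything. That would flatten the cocoa responses and could explain our wandering reference.

I'll seed on Wednesday, then rinse and expose in warm calcium- and magnesium-free PBS, using 100 µL per well for four hours at 37°C. I'll titrate down from 10% cocoa to find non-toxic, unsaturated doses. Drinks, reference and vehicle all need matched solvents and triplicates, with and without 10 µM CH-223191. I must look for lifting cells before lysis.

My result will be firefly over Renilla, divided by the same-fluid vehicle average. Since the order could flip in pure adult human serum, I'll repeat there and label each ranking by fluid.

The supporting evidence is slim, so I'll also follow baselines in PBS, serum and medium over several days. I want low, steady readings that the antagonist hardly changes.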